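No colonies, so no transport: that is the hasty verdict when a candidate phosphate transporter fails to rescue yeast lacking its own. Yet a weak transporter can fail too, probably because growth appears only once it supplies all the phosphorus that the cell needs.

Now take the copper pump ATP7A. Antibody staining shows it in fibroblasts mainly when it is packed into the Golgi. A variant that spreads through the cell can be invisible, although a Western blot finds normal amounts. Both tests attach a further condition to the thing being sought, and a blank may mean only that this condition went unmet.

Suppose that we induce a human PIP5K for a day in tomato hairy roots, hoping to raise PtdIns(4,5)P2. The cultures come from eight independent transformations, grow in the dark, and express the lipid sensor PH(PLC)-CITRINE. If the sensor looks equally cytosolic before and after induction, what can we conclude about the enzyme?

We can conclude very little. The lipid corresponds to the imported phosphate or the pump, and gathering a sensor at the membrane is the further condition, like growing or clustering. We could write off an active enzyme. Nor can we assume, from the yeast, that only weak activity escapes. In Arabidopsis roots this sensor can remain cytosolic through a massive kinase-driven rise, for reasons still unknown.

For tomato that is a suspicion, and chemistry will settle it. Label induced and mock samples of every line, plus the parent, with ³²P-orthophosphate in triplicate. Separate the lipids by thin-layer chromatography, and judge each line by whether PtdInsP2 and the PtdInsP2/PtdInsP ratio rise beyond the parent's response. As support, check whether a PtdIns4P sensor leaves the plasma membrane.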